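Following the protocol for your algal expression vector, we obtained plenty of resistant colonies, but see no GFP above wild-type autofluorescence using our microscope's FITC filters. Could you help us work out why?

Most likely, expression is too low to see. Assuming this is Chlamydomonas, nuclear transgenes are often silenced, and many resistant colonies lack an intact GFP cassette.

Check first that your emission filter is a bandpass, around 510 to 540 nm, because a longpass lets chlorophyll swamp GFP. Any known GFP sample will confirm the optics.

Then screen 48 to 96 colonies in log phase on a plate reader, normalizing to chlorophyll and comparing with wild type. Anywhere from a few percent to most may express, depending on the lab and construct, so count your positives and screen more if they are scarce. Test the best by PCR across the cassette and an anti-GFP western. No PCR product suggests cassette loss, DNA without protein suggests poor expression, and full-length protein points to detection.

If none express, confirm the reading frame and use a codon-optimized, intron-containing gene, ideally linked to ble through 2A, in UVM4 or UVM11. Switching to mVenus also improves visibility.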